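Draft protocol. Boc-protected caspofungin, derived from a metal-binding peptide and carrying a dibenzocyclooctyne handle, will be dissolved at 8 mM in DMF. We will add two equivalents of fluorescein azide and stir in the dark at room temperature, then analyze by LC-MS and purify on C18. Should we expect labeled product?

Comments. Clicking a metal binder raises the possibility that it will capture its own catalyst. Propargyl caspofungin can fail to couple even when Boc-protected, probably because its other groups sequester copper. That varies among labs and needs checking, and such reactions should include a ligand like 2,2′-bipyridine from the start.

However, the problem requires a catalyst to capture. Your alkyne is a cyclooctyne, which reacts with azides through ring strain and uses no copper. Expect product, and proceed without a ligand:

1. Mix the peptide and azide as drafted.
2. Check by LC-MS after two hours for their summed mass and dye absorbance, continuing if alkyne remains.
3. Purify on C18 once the product is confirmed.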